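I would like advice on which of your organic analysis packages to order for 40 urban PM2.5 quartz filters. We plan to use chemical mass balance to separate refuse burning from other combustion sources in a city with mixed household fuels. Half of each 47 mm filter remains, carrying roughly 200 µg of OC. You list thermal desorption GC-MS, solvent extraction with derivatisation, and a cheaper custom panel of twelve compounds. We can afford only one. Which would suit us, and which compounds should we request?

Order solvent extraction with derivatisation. It captures the polar markers needed to separate refuse from household fuels, and 200 µg of OC is usually enough for the main ones. Request:

1. 1,3,5-Triphenylbenzene and terephthalic acid for plastic burning.
2. Levoglucosan, mannosan and dehydroabietic acid for biomass.
3. Coprostanol and stigmastanol for dung, plus cholesterol for cooking.
4. Hopanes, steranes and PAHs, including picene, for traffic and coal.
5. C25 to C33 n-alkanes for plant debris and plastics.

Standard thermal desorption suits studies needing only nonpolar markers, while twelve compounds leave little room to drop a poor one.

Send field blanks and two lightly loaded samples first, pooling similar filters if trace markers are undetectable. Check that your source profiles report these compounds, and reserve a punch if you still need EC. If households burn natural gas or LPG, include a gas profile even though it has no unique tracer, or its PAHs may inflate your refuse estimate.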